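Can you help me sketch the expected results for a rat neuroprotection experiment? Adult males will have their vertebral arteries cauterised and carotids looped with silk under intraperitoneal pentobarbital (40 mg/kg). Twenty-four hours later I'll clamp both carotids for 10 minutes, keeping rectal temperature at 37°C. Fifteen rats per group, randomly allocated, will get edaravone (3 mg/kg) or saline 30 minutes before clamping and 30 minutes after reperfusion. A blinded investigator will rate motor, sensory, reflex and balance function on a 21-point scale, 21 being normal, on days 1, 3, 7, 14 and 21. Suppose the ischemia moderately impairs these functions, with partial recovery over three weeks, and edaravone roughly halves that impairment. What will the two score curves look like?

I first wonder whether the preparation itself could lower the scores. Pentobarbital, neck wounds and vertebral cautery can all make a rat sluggish or unsteady. However, the first assessment comes about 48 hours after that surgery, when sedation should have cleared, and the carotids supply the brain adequately until they are clamped. Surgery would need to cost several points for days to mimic moderate impairment, and I would roughly expect zero to one point on day 1, fading afterwards. Both groups share that cost, so it would not create a drug effect, although a sham group would help assign the deficit to ischemia.

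I also ask whether the scale suits the injury. Composite neurological scores largely come from focal stroke, where one-sided weakness is easy to detect. Four-vessel occlusion causes bilateral injury, especially in the hippocampus, which these scores can miss. That would matter if the rats showed mainly memory loss, but your supposition is a moderate impairment of the very functions being scored. Provided the items rate performance as well as asymmetry, the scale should register it. The remaining limitation is the ceiling, which compresses the difference as animals recover.

I would therefore sketch both curves starting at 21 before surgery, dropping to their lowest measured values on day 1, then rising and gradually flattening, with edaravone above saline throughout. As rough illustrations for days 1, 3, 7, 14 and 21, I would put saline at 13, 14, 16, 17 and 18, and edaravone at 17, 17.5, 18.5, 19 and 19.5. Halving the impairment means halving the distance below 21, so the gap narrows from about four points to one and a half. I would expect the clearest separation in the first week, with more overlap between individual rats by day 21.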